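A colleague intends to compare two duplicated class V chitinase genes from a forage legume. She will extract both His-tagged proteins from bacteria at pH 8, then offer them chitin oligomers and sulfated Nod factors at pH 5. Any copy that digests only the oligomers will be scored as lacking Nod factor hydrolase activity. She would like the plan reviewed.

The scoring rule is unsafe. Under these conditions, a chitinase capable of cleaving Nod factors can digest oligomers and yet yield no detectable Nod factor products. If acidity suppresses cleavage, changing the assay buffer should help, whereas if handling costs activity, the purification needs attention. If the reaction is merely slow, detection will depend on batch quality and sensitivity.

She should halve each pellet and process one half as planned. The other should be extracted and eluted at pH 7.5, mixed at once with one eluate volume of glycerol, neutralised with 0.47 eluate volumes of 500 mM sodium acetate at pH 4.0, and used fresh.

Equal amounts of every preparation then get 12 hours in both pH 5 acetate and pH 7 phosphate, alongside empty-vector and oligomer controls. A copy that stays negative needs a higher dose, other Nod factors and a positive control such as MtNFH1.

I would approve the plan with these additions and score neither copy as inactive until they are complete.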